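A pharmacologist would naturally assume that more receptor gives a bigger drug response. With the spontaneously active receptor P2Y1, abundant copies engage the partner protein arrestin unprompted, leaving little for a drug to add. Cutting the receptor DNA brings the response into view.

Organoid researchers face a related surprise. A light-driven enzyme making the messenger cAMP shifts cell fate from either cilia or cytosol when run for long periods, possibly because its output spills between them. With the receptor, and possibly in the organoids, generous supply conceals the difference under test.

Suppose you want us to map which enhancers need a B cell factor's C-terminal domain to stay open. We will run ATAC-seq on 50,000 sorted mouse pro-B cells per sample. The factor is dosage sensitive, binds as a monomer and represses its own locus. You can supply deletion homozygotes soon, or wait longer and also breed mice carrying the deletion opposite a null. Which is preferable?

The component at risk of oversupply is your mutant factor, and the difference at risk is enhancer opening. Although nobody is adding extra DNA or light, deletions of this kind can leave cells with two to three times the usual protein, probably because the locus escapes repression. Some enhancers might stay open on that surplus and be misclassified as domain independent, even while many others close.

We recommend the longer route, with the null imported at the outset. Crossing the two heterozygous lines gives a quarter deletion-over-null pups, plus wild-type and null-heterozygous controls. Halving gene copies is a coarse adjustment, so measure before booking. Stain pro-B cells from both mutants with an antibody against a retained region, and make the one nearest wild-type protein your principal sample.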